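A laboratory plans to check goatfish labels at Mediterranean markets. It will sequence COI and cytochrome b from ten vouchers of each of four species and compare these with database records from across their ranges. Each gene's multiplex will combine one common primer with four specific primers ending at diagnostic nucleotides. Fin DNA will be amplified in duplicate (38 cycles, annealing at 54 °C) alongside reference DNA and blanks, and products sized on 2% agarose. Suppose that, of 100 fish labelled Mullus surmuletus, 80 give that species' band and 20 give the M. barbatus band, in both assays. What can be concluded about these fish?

Let's start with what species-specific PCR relies on. It works best on clean tissue from one individual, drawn from a known set of species whose diagnostic bases are fixed. Fins from whole fish suit it well, since they supply plenty of mitochondrial DNA without cooking or mixing. So we mainly need to ask whether market fish match the references.

Could variation under a primer's 3′ end mislead us? Ten vouchers alone could miss a rare haplotype, but we have also checked records from across each range. A new mismatch would usually give a weak or absent band. To turn M. surmuletus into apparent M. barbatus, a fish must lose its own primer match and gain the other, in both genes. The genes are linked, but that still requires several particular substitutions, in a fifth of our sample. Every fish gave one expected band and the assays agree, so we can set this aside.

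We also assume that mitochondria identify the fish, although strictly they identify its maternal line. Hybrids or introgressed M. surmuletus could carry M. barbatus mitochondria, and both assays would agree on them. However, these are well-separated species, and introgression common enough to explain 20% should probably have appeared as shared haplotypes in the vouchers and database comparison.

Finally, could a goatfish outside our four species be responsible? It would have to mimic M. barbatus at both genes while matching none of the other specific primers. That is much less likely than substitution with a common, similar-looking fish sold in the same markets.

With clean blanks and correct reference bands, we can conclude that 80 fish are consistent with their label and 20 are M. barbatus mislabelled as M. surmuletus. That is 20% mislabelling in this sample, although it doesn't tell us whether the substitution was deliberate or where in the supply chain it happened.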